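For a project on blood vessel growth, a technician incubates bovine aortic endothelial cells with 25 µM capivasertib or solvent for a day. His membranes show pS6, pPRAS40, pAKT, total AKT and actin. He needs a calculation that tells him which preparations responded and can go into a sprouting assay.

Approve preparations with even actin and reduced pS6 and pPRAS40, whether or not total AKT declines.

To see why, note that signal is proportional to loading times abundance. Thus (treated band/actin)/(solvent band/actin) isolates the biological change. For total AKT, that quotient can drop below one, because extended ATP-competitive inhibition can deplete the protein. Requiring it to equal one would reject real responses.

The amount of pAKT equals AKT abundance times the fraction phosphorylated. This product usually rises with capivasertib, but either factor can shift and a fall is possible, so determine its direction in a pilot.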